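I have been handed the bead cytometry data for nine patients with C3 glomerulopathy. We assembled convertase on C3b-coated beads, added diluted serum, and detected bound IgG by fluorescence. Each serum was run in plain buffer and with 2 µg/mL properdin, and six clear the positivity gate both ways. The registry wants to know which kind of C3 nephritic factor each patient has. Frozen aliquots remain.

I am tempted to call those six properdin-independent, but an antibody that properdin inhibits could lose half its fluorescence and still clear the gate. Independent antibodies lose some binding too, so the subtypes stay undetermined until I measure stabilization.

I will mix each serum equally with normal serum, build convertases on rabbit erythrocytes under C5 blockade, and develop lysis separately, with and without a properdin inhibitor. The informative times come after control lysis reaches background, around 30 and 40 minutes unblocked and 50 and 60 blocked. I will divide mean lysis by that of matching pooled normal serum. A positive ratio exceeds the healthy donor mean plus three standard deviations for that condition.

Activity only with properdin means dependent, activity both ways means independent, and activity only under properdin blockade means inhibited. I will confirm with purified immunoglobulin in depleted and normal serum.

For support, I will titrate properdin on the beads from zero to beyond 4 µg/mL, expecting inhibited antibodies to lose binding sooner. I have no validated thresholds, so I need functionally typed references alongside.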